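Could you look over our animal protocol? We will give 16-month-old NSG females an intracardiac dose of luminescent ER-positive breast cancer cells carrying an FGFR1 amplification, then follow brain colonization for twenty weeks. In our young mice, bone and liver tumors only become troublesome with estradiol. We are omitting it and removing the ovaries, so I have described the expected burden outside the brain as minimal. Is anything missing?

Change that description to substantial systemic disease in most or all animals. A line that needs estradiol in young mice can colonize both body and brain without it in old ones, and ovariectomy is unlikely to protect them. I suggest this plan.

First, run an aged pilot, because this expectation comes from few lines. Record when body burden becomes limiting, which may be before week twenty.

Second, write in humane endpoints for systemic disease alongside the neurological ones. Quantify head and body light separately, looking for a sustained rise over a tumor-free mouse.

Third, separate age from hormone status with four groups: young ovariectomized mice with and without estradiol, and old mice with and without ovaries.

Fourth, divide the number of affected survivors you need by survival times incidence. Assuming 0.65 and 0.8, twenty mice yield about ten, and twenty-five give 90% assurance of at least ten.

Finally, verify sites by ex vivo organ imaging and blinded brain histology. Avoid claiming complete estrogen independence, since non-ovarian sources remain.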